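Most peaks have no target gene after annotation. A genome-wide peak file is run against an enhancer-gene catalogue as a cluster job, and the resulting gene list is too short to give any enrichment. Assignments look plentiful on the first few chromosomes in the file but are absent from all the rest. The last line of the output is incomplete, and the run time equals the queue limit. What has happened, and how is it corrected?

The scheduler killed the job at its wall-time limit, leaving a partly written file. The peaks were processed in chromosome order, so the later chromosomes were never reached. Discard the gene list and its enrichment result, since they represent only part of the genome.

You can confirm this in the job record. On Slurm, `sacct -j JOBID --format=State,Elapsed,Timelimit` should show TIMEOUT. There are three good ways to get a complete run:

- The simplest is to resubmit to a longer queue. Estimate the time from the fraction of input peaks reached and add about 50%, so a job that covered a quarter in four hours should get 24.
- The best lasting fix is usually a faster overlap step. This task should take seconds to minutes, and hours suggest that the script scans the whole catalogue for every peak. Sort both files with `sort -k1,1 -k2,2n`, then run `bedtools intersect -a peaks.bed -b catalogue.bed -loj -sorted`. The `-loj` option retains unmatched peaks, so you can distinguish them from unprocessed ones.
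- If neither the tool nor the limit can change, split the peaks by chromosome and submit a job array. Merge the outputs once every task succeeds. You can keep chromosomes that already finished, but redo the interrupted one in full.

Before repeating the enrichment, check that the job exited successfully, the last line is complete and assignments per chromosome roughly follow the input peak counts. Some peaks will still lack a target because no catalogue covers every enhancer, but these should be spread across the genome. If there are still very many, check that the genome builds match and that promoter peaks are being assigned too. For enrichment, assign the remaining peaks to the gene with the nearest transcription start site, since dropping them loses real signal.

To prevent a repeat, put `set -euo pipefail` in the job script, write to a temporary filename and rename it only on success. Downstream steps then cannot mistake a partial file for a finished one.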